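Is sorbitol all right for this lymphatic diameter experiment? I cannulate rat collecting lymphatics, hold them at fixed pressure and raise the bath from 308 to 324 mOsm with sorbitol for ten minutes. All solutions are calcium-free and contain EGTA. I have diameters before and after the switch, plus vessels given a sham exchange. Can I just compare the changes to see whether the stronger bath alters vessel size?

Yes. Sorbitol causes trouble when you measure spontaneous contraction frequency, because it can slow lymphatics even at constant osmolarity, as it does in rat diaphragm. Varying its dose then mixes that slowing with the osmotic response.

Your vessels are in calcium-free solution with EGTA, so you are measuring passive diameter and there is no rhythm to suppress. Keep your solutions. Subtract each vessel's starting diameter from its final diameter, compare those changes between the sorbitol and sham groups, and report the difference with a confidence interval, accounting for vessels from the same rat.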